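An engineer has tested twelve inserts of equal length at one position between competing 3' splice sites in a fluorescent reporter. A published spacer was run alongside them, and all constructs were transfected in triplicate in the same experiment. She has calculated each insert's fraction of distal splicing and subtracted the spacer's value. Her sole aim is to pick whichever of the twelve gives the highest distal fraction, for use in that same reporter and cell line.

Each score is D(insert) − D(spacer), where D = distal / (distal + proximal). If the spacer contains an intronic element that suppresses the proximal site, every score falls by the same amount. That matters when zero is read as inactivity, which requires a baseline from several screened controls.

Here only the order matters. Subtracting the scores of two inserts gives D(first) − D(second), so the spacer cancels exactly. She should rank the scores as they stand and take the highest, repeating the leaders if replicate noise leaves them tied.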